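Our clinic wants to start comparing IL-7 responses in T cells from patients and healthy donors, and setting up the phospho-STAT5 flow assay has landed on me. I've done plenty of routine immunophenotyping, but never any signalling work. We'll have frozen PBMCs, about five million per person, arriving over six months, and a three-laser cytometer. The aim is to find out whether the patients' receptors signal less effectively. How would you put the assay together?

I'd run an IL-7 dose response and measure pSTAT5 alongside CD127, so you can distinguish fewer receptors from weaker signalling.

Thaw, rest for two hours at 37 °C, and add fixable viability dye. Stimulate 300,000 cells per well for 15 minutes with 0, 0.01, 0.1, 1 and 10 ng/mL IL-7, including high-dose IL-2 as a pathway control. Add formaldehyde directly to 2% for ten minutes, wash, and permeabilise in ice-cold 90% methanol for 30 minutes. Wash twice, then stain for pSTAT5 (Tyr694), CD3, CD4, CD8 and CD45RA.

Methanol damages some epitopes and any PE or APC already on the cells, so test your clones on healthy cells first. Stain CD127 and CD132 with the subset markers in a separate live, unstimulated aliquot.

Compare percentage positive, baseline-subtracted median fluorescence and approximate EC50 within naive and memory subsets, since their proportions may differ in patients. Low pSTAT5 with normal receptor levels suggests a signalling defect. If CD127 is low, repeat after an overnight rest, because high IL-7 in lymphopenic patients can reversibly suppress it.

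Run patients and controls together, with single-use IL-7 aliquots from one lot. Freeze plenty of vials from one healthy donor now and include one in every run to track drift.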